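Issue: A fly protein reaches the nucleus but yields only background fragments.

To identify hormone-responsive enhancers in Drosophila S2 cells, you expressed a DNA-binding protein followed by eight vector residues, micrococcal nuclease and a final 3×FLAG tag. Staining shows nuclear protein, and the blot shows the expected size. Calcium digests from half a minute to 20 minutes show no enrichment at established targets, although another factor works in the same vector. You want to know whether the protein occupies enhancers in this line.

Likely cause: The nuclease may be unable to reach DNA. An epitope placed after the enzyme adds nothing to the tether, and eight residues can suffice for one protein yet fail for another whose terminus is held farther away. The blank map therefore cannot establish absence of binding.

Remedy: Move 3×FLAG between the factor and the enzyme, keeping the vector residues and adding a few joining residues to total about 33. Make this your standard vector, since the compact version offers no assured gain in precision. Should you want directional cuts, choose the protein end nearest the DNA.

Test both layouts side by side, with free nuclear nuclease as background, and look for recovery at established targets relative to random regions. Identify enhancer sites, and any orientation, from cuts made in about 30 seconds. Longer digestion is no substitute for rebuilding, and late peaks lacking good motifs need confirmation by an independent assay.

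Limit: This length is borrowed from sparse yeast evidence. A rescue could reflect linker composition as well as reach.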